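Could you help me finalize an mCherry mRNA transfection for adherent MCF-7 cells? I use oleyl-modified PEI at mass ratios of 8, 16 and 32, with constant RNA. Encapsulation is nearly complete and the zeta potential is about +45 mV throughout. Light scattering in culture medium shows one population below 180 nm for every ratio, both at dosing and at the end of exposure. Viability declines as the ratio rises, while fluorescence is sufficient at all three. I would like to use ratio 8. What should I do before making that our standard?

Go ahead with ratio 8. The time to distrust a low ratio with a lipid-modified polycation is when it forms micron-sized aggregates. That can happen despite excellent encapsulation and high charge, and it can raise both expression and toxicity, probably through settling. Your particles remain below 180 nm in medium throughout exposure, so that concern does not apply. The ordinary explanation fits: once the RNA is bound, additional polymer mostly adds to the burden on the cells.

Repeat ratio 8 with independently prepared complexes on a few different days, using your intended seeding density and RNA dose. Include untreated and buffer-only wells, and read viability and mCherry at the time your real experiments will end. If both meet your needs, write the buffer, concentrations, order of addition and complexation time into the protocol.

There is no reason to add an acidic mixing comparison or an uptake time course. If you want still better survival, try a smaller total dose of the same preparation and confirm that the signal remains adequate.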